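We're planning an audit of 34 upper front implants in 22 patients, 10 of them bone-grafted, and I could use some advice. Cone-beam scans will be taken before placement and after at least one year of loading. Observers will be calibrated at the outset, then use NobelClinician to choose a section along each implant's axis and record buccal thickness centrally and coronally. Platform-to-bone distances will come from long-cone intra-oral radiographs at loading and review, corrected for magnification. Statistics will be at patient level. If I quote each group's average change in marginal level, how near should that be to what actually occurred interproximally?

Your interproximal figures will come from the long-cone radiographs, which suit this measurement well. The implant platform is a sharp landmark, mesial and distal bone are seen in profile, and you are correcting for magnification.

Picking the bone edge does involve judgement, so consider whether reader variation could shift the averages. Calibrated observers typically differ by roughly 0.2 to 0.3 mm per reading, which becomes about 0.3 to 0.4 mm for a change between two films. Averaging over ten to twelve patients per group reduces that random error to around 0.1 mm. A reader's consistent habit of marking the edge slightly high or low largely cancels when baseline is subtracted from review, and calibration limits differences between readers. Subjectivity could thus obscure a small change at one implant, but it will move a group mean very little.

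Quote each mean with its patient-level confidence interval. As a rough estimate, it should lie within about 0.1 to 0.2 mm of the average interproximal change that actually occurred in those patients.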